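An analyst in a hurry would assign all of an early anion-exchange peak to arginine. Yet even pure water from an unwashed glass vial gives a peak there, probably from material shed by the surface, so arginine is overestimated.

Likewise, a plant biologist may call a spot from a fungal extract auxin because it climbs a chromatography plate as far as that hormone does. Another metabolite can climb equally far, betraying itself by staining a different colour. Neither position guarantees a single substance.

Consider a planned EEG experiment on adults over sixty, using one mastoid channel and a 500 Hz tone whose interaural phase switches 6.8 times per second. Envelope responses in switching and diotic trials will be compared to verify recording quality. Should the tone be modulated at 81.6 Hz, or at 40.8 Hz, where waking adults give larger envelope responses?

Either choice identifies a signal by one coordinate, and so pools everything found there. Frequency replaces travel through column or plate, the envelope response is the analyte, and the interferent is a switching harmonic, the twelfth or the sixth. Its contribution could be misread as unequal recording quality. No improvement in resolution helps, because this coincidence is exact.

What decides the matter is the harmonics' strength. Near 40 Hz they may be large enough to inflate the envelope response, which measures modestly higher with switching despite the suppression known from isolated changes. Near 80 Hz they have dwindled. Choose 81.6 Hz, analyse epochs containing whole switching cycles, and check that the flanking harmonics at 74.8 and 88.4 Hz lie near the noise floor.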